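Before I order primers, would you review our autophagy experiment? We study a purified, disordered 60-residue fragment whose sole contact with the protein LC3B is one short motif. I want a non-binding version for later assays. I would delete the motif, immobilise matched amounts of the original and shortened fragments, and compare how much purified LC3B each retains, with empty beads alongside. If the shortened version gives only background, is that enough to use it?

Yes, that is enough. Deletions become hard to read when the remaining protein has other ways to hold the partner. Talin1, for example, has many similar domains and several regions that recover Caskin2. When both are overexpressed in COS-7 cells, deleting talin1's R8 domain increases Caskin2 recovery even though R8 is a direct site.

Your fragment has just one contact with LC3B, and you are removing it. There is also no folded structure for the deletion to disturb, and purified components leave no cellular protein to bridge the pair. Lost binding is the right expectation. Caskin2 itself illustrates this side of the matter, since deleting its talin-binding motif removes binding to endogenous talin.

Incubate your matched beads with the same LC3B concentration, wash them identically, and run the retained protein on one gel. Subtract the empty-bead signal from both lanes. Clear binding by the original fragment and background from the shortened one give you the answer you need. Order the primers, and use the shortened fragment as your non-binding control on that result.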